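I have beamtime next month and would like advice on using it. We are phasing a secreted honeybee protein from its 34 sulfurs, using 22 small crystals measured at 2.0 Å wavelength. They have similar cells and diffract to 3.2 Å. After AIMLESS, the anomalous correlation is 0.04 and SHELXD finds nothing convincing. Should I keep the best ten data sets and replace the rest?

First, remerge all 22 unmerged, consistently indexed data sets in phenix.scale_and_merge, with Friedel mates separate. Sulfur differences are about 1%, so residual errors from conventional scaling can bury them however much you collect. Local scaling with anomalous weighting can make the same images solvable. Keep crystals even if their individual anomalous correlations are zero, then rerun SHELXC and SHELXD. Evidence for this is limited, so compare both merges. If the signal stays weak, spend your beamtime on long, low-dose sweeps, aiming for anomalous multiplicity in the hundreds and overall I/σ well above 100.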